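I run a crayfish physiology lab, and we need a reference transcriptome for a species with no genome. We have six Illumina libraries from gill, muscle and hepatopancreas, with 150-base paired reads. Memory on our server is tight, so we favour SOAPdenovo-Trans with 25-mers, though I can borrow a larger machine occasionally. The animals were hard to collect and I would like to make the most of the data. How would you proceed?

Judge your use of the data by the genes recovered. It is tempting to preserve precious reads by barely trimming, but your assembler at k = 25 may then find only around half as many conserved genes as it would after firm trimming.

First, settle the software. If the larger machine can run Trinity or Trans-ABySS, make that your default. Both tolerate imperfect reads, and mild trimming generally leaves their assemblies a little more complete.

Second, error-correct the raw reads with Rcorrector whichever you choose. Archive the untouched files for any variant calling.

Third, for SOAPdenovo-Trans, put the corrected reads through Trimmomatic with ILLUMINACLIP for your adapters, followed by SLIDINGWINDOW:4:15 and MINLEN:30. This is the step that matters most on your server. Hold to it even if only three quarters of the reads survive.

Fourth, try k = 21 and a multiple-k assembly on the survivors, and borrow the big machine for a Trinity comparison. Those settings can bring SOAPdenovo-Trans level with Trinity or ahead, though the multiple-k route may be more fragmented and error-prone.

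Fifth, bring in all six libraries. Build one assembly from pooled reads and another by merging and clustering individual assemblies. Weigh complete BUSCO genes against duplicated ones, as merging may raise both.

Finally, verify the trimming, since this advice comes from a small base of plant data with shorter reads than yours. Assemble the same libraries after mild and firm cleaning, and examine BUSCO scores, complete open reading frames and how many reads align back. When all three disappoint, especially if GC content is high, suspect adapters and insufficient trimming before collecting more animals.

If you later count expression against this reference, return to lightly trimmed reads, because more of them will map.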